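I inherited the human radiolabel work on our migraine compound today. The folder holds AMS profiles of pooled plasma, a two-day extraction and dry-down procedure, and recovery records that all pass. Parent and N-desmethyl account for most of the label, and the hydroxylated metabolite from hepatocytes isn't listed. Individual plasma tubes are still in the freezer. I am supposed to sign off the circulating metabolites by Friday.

Two days of handling could have turned the hydroxylated metabolite into N-desmethyl. Recovery would still pass, since the label would just move between peaks, so I can't sign yet.

I'll thaw untouched tubes across the time course, do one cold protein crash without drying, and run high-resolution LC-MS immediately beside the old extract. I'll look for parent +15.995 Da, confirm retention and fragments, and compare its ratio to parent. If only fresh plasma shows it, I'll add it as circulating but unquantified and flag N-desmethyl as possibly the sum of both.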